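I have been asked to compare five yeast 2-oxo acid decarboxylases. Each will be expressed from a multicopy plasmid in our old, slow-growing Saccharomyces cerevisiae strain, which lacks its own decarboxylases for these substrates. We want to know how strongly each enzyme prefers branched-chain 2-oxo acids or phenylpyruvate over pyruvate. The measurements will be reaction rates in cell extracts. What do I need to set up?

An old, slow deletion strain makes me pause, because such a host can cap growth and make weak and strong pyruvate decarboxylases rescue equally well. That matters when growth rate is used to rank the enzymes. My numbers will come from extracts, though, and a limit on growth cannot flatten substrate preferences in a cuvette. The strain only has to express each enzyme and lack competing activity, so the ordinary procedure applies.

First, I'll transform in the five plasmids and the empty vector, and pick three independent transformants of each.

Second, I'll grow them all in the same selective medium, on a carbon source that also supports the empty-vector strain, and harvest at similar densities. Slow growth just means starting earlier.

Third, I'll wash and break the cells in cold buffer containing magnesium and thiamine pyrophosphate, spin out the debris and measure total protein.

Fourth, I'll couple aldehyde formation to NADH oxidation and follow absorbance at 340 nm. The alcohol dehydrogenase must accept each aldehyde and be present in excess. Doubling the amount of extract should double the rate.

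Fifth, I'll measure initial rates over a range of concentrations for each substrate, with pH and temperature fixed. Blanks without substrate and the empty-vector extract will give me the background to subtract.

Sixth, I'll convert the corrected slopes to activity per milligram of protein. Then I'll divide the activity on each substrate by the activity on pyruvate in the same extract, stating the concentrations used. The amount of enzyme cancels in that ratio, so unequal expression won't pass for a difference in preference.

Finally, I'll report each enzyme's profile with the spread among transformants.

Rebuilding the strain would add nothing to this comparison. I'll use the one we have and start the transformations.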